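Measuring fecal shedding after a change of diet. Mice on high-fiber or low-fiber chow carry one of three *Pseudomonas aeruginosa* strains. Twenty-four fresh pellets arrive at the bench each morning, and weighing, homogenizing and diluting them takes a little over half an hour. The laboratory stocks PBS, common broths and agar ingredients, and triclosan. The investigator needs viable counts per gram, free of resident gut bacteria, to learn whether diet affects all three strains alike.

Most workers would first suspend the pellets in PBS and plate on LB-triclosan, trusting the species' intrinsic resistance. However, about 30 minutes in PBS can prevent living cells from forming colonies on that agar. Cultures commonly lose a quarter to three quarters of their count. In feces, one strain may read tenfold or more too low while another reads correctly. The loss also appears density-dependent, so it could distort the diet effect, and a fixed correction is unreliable.

1. Choose the liquid and agar as a pair. With PBS, use Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. If triclosan plates are required, use LB broth for every wash, homogenization and dilution, working quickly and keeping tubes cool. The broth option works for pure cultures but needs validation in feces.
2. Test the pair. Process three independent cultures of each strain in both PBS and LB, at the actual timing and temperature. Plate on plain LB and the selective agar, and accept a pair whose selective-to-plain ratio is near one. A control that skips PBS cannot reveal the problem.
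3. Plate feces from uninoculated mice on each diet to confirm that residents are suppressed.
4. Weigh each pellet and homogenize it in 1 mL of the chosen liquid.
5. Transfer 20 µL into 180 µL serially, plate several dilutions, and incubate until colonies are countable.
6. Check for roughly tenfold steps. If a confluent plate is followed by a nearly empty one, repeat on VBM.
7. Calculate CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).

These recommendations rest on one laboratory's work, with little animal evidence, which makes step 2 important. The mechanism is unknown, so saline or another buffer must pass the same test before use. Commercial Pseudomonas isolation agar seems less affected despite containing more triclosan, but it should also be checked.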